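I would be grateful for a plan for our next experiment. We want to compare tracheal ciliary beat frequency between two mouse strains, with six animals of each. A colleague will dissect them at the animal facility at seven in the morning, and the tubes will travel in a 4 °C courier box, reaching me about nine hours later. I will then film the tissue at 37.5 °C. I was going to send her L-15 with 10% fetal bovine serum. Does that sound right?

Yes, send the L-15 with serum. Complete medium is more than you need when fresh mouse trachea stays warm and you only want its frequency within twelve hours. In that situation, a small, still bath of 150 mM NaCl and 4.15 mM KCl, plus 10 mM glucose beyond two hours, does comparably well.

Your tissue will spend nine hours at 4 °C. Over six to twelve hours of refrigeration, L-15 with serum preserves motility, whereas glucose-free salt solutions do not. The evidence for the glucose recipe covers only warm storage, so it gives you no reason to change your plan.

1. Prepare one batch of L-15 with 10% fetal bovine serum for both strains, so that differences between serum lots cannot enter the comparison.
2. Ask your colleague to dissect directly into it. She should skip any rinse in cold plain saline, which immediately costs about two fifths of the beating cells.
3. Have her alternate the strains, code the tubes and write down each dissection time.
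4. Ship each trachea fully submerged, and keep the tubes away from direct contact with frozen packs.
5. On arrival, warm each specimen to 37.5 °C in the same medium, allowing the same settling time for all. L-15 is designed for use in air, so you need no added CO₂.
6. Film in the order of dissection, which will keep storage times similar between strains. Record several fields per trachea at a frame rate well above twice the highest expected frequency.
7. Count beating cells, and track 1 µm beads for ten seconds at 30 frames per second. Damaged tissue can retain a few normally beating cells while moving no fluid. Do this promptly, because flow declines with time even in warm complete medium.
8. Average the fields for each mouse, and compare the strains with the mouse as the unit of analysis.

Go ahead with the cold shipment in L-15 with serum, as you proposed.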